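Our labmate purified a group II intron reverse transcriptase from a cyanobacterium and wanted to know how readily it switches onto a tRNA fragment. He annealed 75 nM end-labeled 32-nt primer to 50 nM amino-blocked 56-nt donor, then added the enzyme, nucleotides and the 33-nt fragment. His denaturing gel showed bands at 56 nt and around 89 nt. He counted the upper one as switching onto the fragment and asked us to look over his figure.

The primer is in excess and is almost exactly as long as the acceptor. If free primer initiates at the donor's end, it makes about 88 nt, which he could easily mistake for the intended 89. Internal jumps into another donor can give that size too, and even the blocked end may be entered. These routes are known from just one enzyme, so he must measure their contribution with his own.

He should sequence all the longer bands, amplifying them independently of the tRNA sequence. For each band of intensity I, he needs two fractions of total reads: c, those opening with a correctly primed, complete donor copy, and a, those in which that copy proceeds into the fragment. Taking U as the finished, unswitched signal, including non-templated additions, the figure should show 100 × Σ(I × a) / [U + Σ(I × c)], described as an unvalidated estimate.

A native gel will reveal free primer, while no-acceptor and primer-plus-acceptor lanes will show what forms with each template alone. Simply adding more donor would not settle the matter, since it should reduce free primer but offers more targets for jumping.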